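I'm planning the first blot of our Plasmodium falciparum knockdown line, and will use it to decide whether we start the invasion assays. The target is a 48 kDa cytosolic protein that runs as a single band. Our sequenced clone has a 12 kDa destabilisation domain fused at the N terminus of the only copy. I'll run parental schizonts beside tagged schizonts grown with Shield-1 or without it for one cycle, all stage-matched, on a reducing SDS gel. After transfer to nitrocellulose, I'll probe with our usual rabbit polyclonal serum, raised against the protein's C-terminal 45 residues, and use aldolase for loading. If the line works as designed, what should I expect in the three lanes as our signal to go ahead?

Your protein is 48 kDa and the domain adds 12 kDa, so the fusion should run at about 60 kDa. Because the sequenced clone carries the tag on its only copy, there should be no separate source of native protein in either tagged lane.

The first thing that could mislead you is the serum seeing the fusion less well than the original. However, it recognises the last 45 residues, the tag sits at the opposite end, and the protein will be denatured. Recognition should be comparable in all three lanes, whether or not Shield-1 was bound.

Next comes whether withdrawal can clear the protein. The domain relies on the proteasome, which a cytosolic target can readily reach, and one full cycle should cover the period when the schizont's supply is made. Degradation is seldom complete, so a faint remnant would be unsurprising. Stabilisation can also be partial, so the fusion may look somewhat weaker than the parental band even with Shield-1.

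Younger parasites could mimic a knockdown, but your stage matching addresses that, and aldolase will reveal unequal loading. At about 40 kDa, aldolase should also resolve from both forms of your target. None of this gives me a reason to change your design.

Expect a single band at 48 kDa in the parental lane, a clear band near 60 kDa with Shield-1, and a much fainter or undetectable 60 kDa band without it. Neither tagged lane should show the 48 kDa band, and aldolase should be similar throughout. Use an unsaturated exposure to compare the two tagged lanes after normalising to aldolase. If you see that pattern with a drop of roughly three quarters or more, which is a practical threshold, start the invasion assays. I am very confident of the band positions, though less sure of the depth of knockdown, which depends on the individual protein.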